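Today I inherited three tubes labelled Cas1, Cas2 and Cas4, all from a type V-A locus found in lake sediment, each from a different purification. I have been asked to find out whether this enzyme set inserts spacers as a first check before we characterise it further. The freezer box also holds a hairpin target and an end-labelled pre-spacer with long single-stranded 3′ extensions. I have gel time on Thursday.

Those extensions need cutting back before insertion. My instinct is to combine everything, but Cas1 can turn off a separately prepared type V-A Cas4, and I would wrongly call the set inactive. So I will leave the DNA with Cas4 only, about 5 µM in reducing buffer, for half an hour at 18 °C, making sure a shortened band survives. Cas1, Cas2 and the hairpin come afterwards, at 30 °C. That precedent comes from one species, and some Cas4s depend on Cas1, so I will run both orders. Failing that, I will co-express and co-purify the trio.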